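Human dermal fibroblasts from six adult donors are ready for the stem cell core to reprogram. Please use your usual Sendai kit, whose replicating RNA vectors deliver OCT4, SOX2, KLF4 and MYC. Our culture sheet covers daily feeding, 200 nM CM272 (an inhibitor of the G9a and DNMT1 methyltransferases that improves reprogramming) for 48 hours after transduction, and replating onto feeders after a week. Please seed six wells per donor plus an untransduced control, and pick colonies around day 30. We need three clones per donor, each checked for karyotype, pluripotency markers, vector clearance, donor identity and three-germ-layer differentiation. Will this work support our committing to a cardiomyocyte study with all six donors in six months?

Your calendar has reasonable slack. Picking at day 30 and passaging every five days or so brings you to passage ten near the end of month three, when many clones will have lost the vector. Another six to eight weeks for characterization leaves about a month to spare. Some clones will clear slowly or have abnormal karyotypes, but the spare colonies normally picked should cover that.

Donor variation matters more because you need all six. If a well holds 100,000 cells, even a poor efficiency of 0.01% gives ten colonies, or sixty per donor. That is ample for three clones, unless something depresses every well at once.

CM272 could be such a factor. G9a and DNMT1 keep endogenous retroelements silent, and inhibiting them can produce double-stranded RNA and trigger an interferon response. Sendai vectors must keep copying their RNA in the cytoplasm to supply the four factors, and that is what interferon defenses attack. A drug that helps with other delivery methods could therefore reduce factor expression here. On the other hand, Sendai carries its own interferon antagonists, and loss of DNA methylation takes cell divisions, so a 48-hour exposure may do little harm. I cannot tell which effect would win. However, your untransduced control would not reveal interference, and discovering it at day 30 would use up your spare month. Since the kit works well without the drug, you have little reason to stake every well on it.

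I would plan on the six-donor study, with one change: leave CM272 out of three of the six transduced wells for each donor, and pick from whichever wells give good colonies. On the assumptions above, the untreated wells alone would supply about thirty candidates per donor. With that split, I think you are likely to have all eighteen qualified clones in six months, although one slow donor could run a few weeks late.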